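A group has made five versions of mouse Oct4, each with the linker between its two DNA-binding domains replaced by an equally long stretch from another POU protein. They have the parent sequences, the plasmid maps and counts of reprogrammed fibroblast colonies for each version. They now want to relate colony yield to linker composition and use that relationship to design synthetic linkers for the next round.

Relating yield to composition assumes that only the linker varies. To see whether it does, follow how each construct arose.

Each parent contains an upstream domain, a linker of L residues and a basic cluster of M residues that begins the homeodomain. Use d for the donor and r for the recipient.

A designer typically picks a conserved position just beyond the cluster and counts back Mr residues in both parents. In Oct4, this reaches the start of the cluster. In a donor with a longer cluster, it stops inside it, so:

Cluster residues imported as linker = Md − Mr.

Each is an arginine or lysine, adding a positive charge beside a DNA-binding element. Even one may turn a partly active protein into an inactive one, and a fit would credit that loss to linker composition. Preventing the import gives the procedure:

1. Use structures or models to find the upstream domain's last equivalent residue, and begin the exchange after it.
2. Mark the full basic run in each parent separately, including anything ahead of the formal homeodomain boundary.
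3. Match the runs at both ends, with a gap inside the shorter.
4. Stop the donor segment just before its run, and resume at the first residue of Oct4's run. This is the decisive step. Accept the length change of Ld − Lr.
5. Read both junctions, confirming that the cluster has Oct4's sequence, length and charge.
6. Build any disputed residue both in and out. A neutral replacement can help separate charge from spacing.

Rebuild the affected constructs and assay them beside the originals and wild type at matched expression. Fit only the losses that persist across boundaries.

The evidence comes from a single paralog pair and leaves the mechanism unsettled, so this comparison is your check. Donors with clearly bounded clusters as long as Oct4's are unlikely to need rebuilding.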